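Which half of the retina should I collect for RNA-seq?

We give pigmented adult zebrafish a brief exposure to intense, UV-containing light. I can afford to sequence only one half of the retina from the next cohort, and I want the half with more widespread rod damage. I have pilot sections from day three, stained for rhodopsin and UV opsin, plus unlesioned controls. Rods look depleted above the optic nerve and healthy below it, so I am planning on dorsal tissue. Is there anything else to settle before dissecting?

Best answer: Choosing dorsal on that evidence could send the half with less rod damage to the sequencer. The optic nerve head sits within the ventral half. Diffuse bright light injures rods in a narrow horizontal band, which can be above the nerve and still mostly below the true middle. Counting both sides completely, or correcting for their lengths, leaves that band wrongly assigned.

Rescore your pilot as follows.

1. Trace the retina's curve from the ventral margin to the dorsal margin. Call the length L and divide it at L/2. Note the nerve only for reference.
2. Record the lesion's ventral border, a, and dorsal border, b, as distances along the trace. Rod loss is graded, so fix a threshold, such as at least 50% less rhodopsin signal than at matching control positions.
3. Calculate ventral extent as max(0, min(b, L/2) − a) and dorsal extent as max(0, b − max(a, L/2)). Convert both to percentages of L/2.
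4. Score UV cones separately, using their sharp lesion borders. Their damage can lean dorsally while rod damage leans ventrally.
5. Repeat at matched anterior, central and posterior levels where available, comparing halves within each fish.
6. Plot the borders, nerve and midpoint on one axis. Move the midpoint each way by your tracing error and recalculate, since a small shift matters for a narrow band.
7. If the fraction of rods lost also matters, count cells at set distances from the midpoint. Extent alone cannot tell you that.

Collect whichever half consistently holds more of the rod lesion, and make your dissection cut at the midpoint too. It may well be ventral, but lamp, exposure time and pigmentation can change the pattern, so let your own sections decide.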